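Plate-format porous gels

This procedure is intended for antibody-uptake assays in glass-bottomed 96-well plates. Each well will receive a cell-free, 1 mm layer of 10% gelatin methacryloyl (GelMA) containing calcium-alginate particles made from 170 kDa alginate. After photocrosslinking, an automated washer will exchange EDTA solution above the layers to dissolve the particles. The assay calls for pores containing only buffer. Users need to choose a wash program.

Each layer has just one exposed face through which alginate can escape. Even small GelMA discs, 1 mm thick, retain 170 kDa alginate after two days in citrate, although free gels dissolve within 20 minutes. Heat-shortened 16 kDa alginate clears from those discs in 48 hours by fluorescence. Results are mixed across labs, and clearance from wells with EDTA isn't established. Similar retention here would leave polymer in your pores.

1. Cast wells with fluorescein-labeled alginate and wells without alginate, since loose particles cannot represent enclosed ones.
2. Confirm a clear starting difference in brightness, so that fading means something.
3. Run the intended program and reimage deep in the well centers at fixed settings. Keep the stock if it matches the blank.
4. Otherwise, try shortening it. Stir 20 mg/mL aqueous alginate, covered, for three days at 80 °C, dialyze against water (3.5 kDa cutoff) and freeze-dry. Label some, retest, and switch if it clears.
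5. If neither clears, try shallower layers or longer washing and retest. If residue persists, replace the template.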